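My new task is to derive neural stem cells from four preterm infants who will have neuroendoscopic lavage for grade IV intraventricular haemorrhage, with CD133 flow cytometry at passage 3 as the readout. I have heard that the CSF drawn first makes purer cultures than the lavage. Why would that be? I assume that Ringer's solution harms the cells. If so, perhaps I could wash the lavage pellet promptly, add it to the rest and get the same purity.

I should separate what happens from my explanation of it. The difference itself is dependable: I can expect about two thirds of cells to be CD133-positive from the pre-irrigation CSF, and about a quarter from the lavage.

The reason is unknown. Ringer's exposure is one candidate, but lavage cultures might simply start out too sparsely seeded. Or cells, probably shed from the ruptured ventral germinal zone, might collect in the standing CSF and leave with the first syringe. In that case no amount of washing would put them back into the lavage.

My rescue plan therefore rests on a guess, and adding the washed pellet would probably just lower the purity of my best material. Fortunately, the right collection is the same under all three explanations, so I needn't settle the mechanism before starting.

Ahead of each of the four operations, I will ask the surgeon to draw the initial CSF into a separately labelled 50 mL syringe before opening the irrigation line. That syringe alone will start each infant's main culture.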